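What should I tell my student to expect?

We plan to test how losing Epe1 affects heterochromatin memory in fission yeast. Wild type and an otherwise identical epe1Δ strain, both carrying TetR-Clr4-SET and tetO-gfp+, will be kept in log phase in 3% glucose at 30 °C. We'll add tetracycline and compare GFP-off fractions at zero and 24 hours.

Comparing persistence between genotypes goes wrong if one begins less silenced, because a weak start resembles forgetting. That is the trouble with lowering Epe1 through git3Δ or low glucose: both weaken this reporter's silencing before release, and a ratio can't undo the difference.

Your student is deleting epe1 itself, with ample glucose and the signaling pathway intact. Both strains start silenced under those conditions, so the standard assay applies. Expect wild type to brighten over the 24 hours and epe1Δ to stay mostly off. Divide each final off fraction by its initial value, compare by doublings and hours as usual, and read the higher retention as memory.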